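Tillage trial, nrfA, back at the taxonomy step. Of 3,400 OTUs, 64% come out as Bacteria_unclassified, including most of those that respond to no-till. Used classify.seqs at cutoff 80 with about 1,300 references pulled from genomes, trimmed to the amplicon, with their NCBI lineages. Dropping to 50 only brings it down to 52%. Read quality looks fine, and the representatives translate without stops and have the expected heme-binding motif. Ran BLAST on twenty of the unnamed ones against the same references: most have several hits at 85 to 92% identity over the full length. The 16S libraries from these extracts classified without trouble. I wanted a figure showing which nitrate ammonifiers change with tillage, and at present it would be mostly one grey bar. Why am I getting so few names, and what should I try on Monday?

My best bet is that your OTUs match references whose lineages disagree. One nrfA clade can span several phyla, and one genome can carry divergent copies. The bootstrap votes then split, and a lower cutoff barely helps. The fix is to build the gene clades into your taxonomy. Your hits argue against missing relatives as the main problem.

On Monday, put the full lineage beside each top hit for those twenty OTUs. If the hits span phyla, the conflict is real or some genomes are mislabelled, so check the odd ones against GTDB. If they agree on a proper name, check the taxonomy file for matching IDs and the same six ranks throughout, since raw NCBI lineages vary in depth. Should that check out, use the consensus of the top BLAST hits instead.

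For conflicting or unnamed hits, align the full-length reference proteins with members of the published nrfA clades in MAFFT and build a tree in IQ-TREE. Assign each gene copy by its position, marking uncertain ones unassigned. Keep uncultured references that fall within a clade and pad their missing ranks. Then prefix every rank:

`CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`

Rerun classify.seqs. Votes can now accumulate for a clade even when the phylum is uncertain. More names need not mean correct names, so choose the cutoff using held-out references and confirm key OTUs on the tree with EPA-ng. Plot abundance by tillage treatment, labelled by clade and deepest supported taxon.

Your no-till responders remain valid without names. If time is short, plot the top twenty by effect size, each labelled with its nearest reference and percent identity.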